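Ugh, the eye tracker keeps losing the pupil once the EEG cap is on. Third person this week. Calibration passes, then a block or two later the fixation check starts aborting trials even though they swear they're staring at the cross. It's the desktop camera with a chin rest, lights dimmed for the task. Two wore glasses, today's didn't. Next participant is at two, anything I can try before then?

My bet is that the cap or its cables are gradually shifting their head after calibration. Cap a colleague, run two blocks and watch the camera image when it fails.

- If the eye has moved, support the cables with some slack and keep the forehead rest clear of electrodes.
- If the lid covers the pupil, ease the cap off the brow, retape any tugging EOG leads and lower the camera slightly.
- If the pupil has grown, raise the lights a little, allow five minutes to adapt, then reset the threshold and calibrate.

Short of time, do all three, and drift check every block. If it still fails at two, turn off the aborts and reject eye movements offline using horizontal EOG.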